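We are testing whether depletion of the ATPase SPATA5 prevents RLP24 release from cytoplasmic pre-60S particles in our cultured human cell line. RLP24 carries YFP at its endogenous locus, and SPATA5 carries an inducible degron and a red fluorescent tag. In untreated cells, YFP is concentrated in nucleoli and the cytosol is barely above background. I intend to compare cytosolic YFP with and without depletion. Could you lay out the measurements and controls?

Go ahead with RLP24-YFP and score a rise in cytosolic fluorescence. A tagged substrate becomes misleading when it is already plentiful in the cytosol, as RPL24C-YFP is in Arabidopsis roots, where the total can fall even while the bound pool grows. Your untreated cytosol is barely above background, so retained protein should stand out and you need no other reporter.

1. Plate induced and vehicle-treated cells at matching densities in independent replicates. Include untagged cells to check autofluorescence.
2. Follow loss of the red signal to establish when SPATA5 is depleted. Sample several times afterward, and choose cells by their depletion rather than their YFP appearance.
3. Acquire every condition with the same laser power, gain and optical section. Make sure that faint cytosolic signal is measurable and nucleoli are not saturated.
4. Outline nuclei and cytosol independently of YFP, using a DNA stain and transmitted light, for example. Measure background in a cell-free area.
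5. Calculate mean cytosolic intensity minus background for each cell, then summarize by replicate. Judge the increase against variation among your control cultures.
6. Report (cytosol − background)/(nucleus − background) as a supplement. Nuclear loss alone raises this ratio, so keep cytosolic intensity as the main outcome.
7. Check shuttling with leptomycin B at a dose established for your cell line. Blocking export as depletion begins should keep the fusion nuclear and limit its cytosolic buildup.
8. Separate cytosolic extracts on sucrose gradients and compare the 60S fractions by mass spectrometry, normalizing to total signal. Look for enrichment of RLP24 and of the human Nog1 and Bud20 counterparts, GTPBP4 and ZNF593.

A reproducible cytosolic gain in depleted cells, together with more RLP24 on cytosolic 60S particles, supports the conclusion that release is blocked.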